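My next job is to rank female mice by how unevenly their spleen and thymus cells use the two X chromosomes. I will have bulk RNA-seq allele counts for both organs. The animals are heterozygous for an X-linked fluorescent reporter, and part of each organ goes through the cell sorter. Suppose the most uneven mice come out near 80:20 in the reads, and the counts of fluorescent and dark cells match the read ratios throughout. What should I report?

Most people would start by taking the X-linked allele ratio as the proportion of cells using each X. Is there anything here to stop me?

That reading fails for the occasional public bulk sample whose autosomes are also out of balance, something X-inactivation cannot cause. When reads are the only evidence, the safeguard is to put two autosomes of similar size to the X through the same analysis and drop the sample if either has a folded estimate of at least 0.60.

But reads are not my only evidence. The reporter lets me count cells by their active X directly, in the very same organs. Those counts owe nothing to library preparation, alignment or SNP calling. If about four cells in five share an active X by fluorescence, and the reads say the same, the skew is established independently. An autosomal screen would be asking indirectly about something I had already measured.

I will rank the mice by their RNA-seq ratios, report those as X-inactivation skew, and put the cell counts in the next column.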